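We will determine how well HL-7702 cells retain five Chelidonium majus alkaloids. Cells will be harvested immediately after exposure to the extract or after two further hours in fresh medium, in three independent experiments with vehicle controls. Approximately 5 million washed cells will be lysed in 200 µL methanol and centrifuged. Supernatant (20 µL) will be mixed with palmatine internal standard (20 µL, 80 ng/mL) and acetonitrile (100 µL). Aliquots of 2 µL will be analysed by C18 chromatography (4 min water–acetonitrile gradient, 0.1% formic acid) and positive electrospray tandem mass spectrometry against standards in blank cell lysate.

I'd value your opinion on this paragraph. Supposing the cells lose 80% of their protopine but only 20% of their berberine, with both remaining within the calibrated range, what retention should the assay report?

This method converts each alkaloid's peak area, relative to palmatine, into a concentration using standards prepared in cell lysate. Retention is the amount remaining after two hours in fresh medium divided by the amount present immediately after exposure, for equal cell numbers.

With a four-minute gradient, cell components could elute alongside the alkaloids and alter their ionisation, and palmatine would not necessarily correct for this in every peak. To distort retention, however, the effect would have to differ substantially between the two harvests. Both contain about five million of the same cells, extracted identically, so any proportional suppression or enhancement should cancel in the ratio. The standards also share that matrix, which protects the absolute concentrations. Matrix effects should therefore make no material difference.

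The assay should report about 20% retention for protopine and about 80% for berberine, within ordinary experimental scatter. The design is suitable for showing this fourfold difference in the fraction retained.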